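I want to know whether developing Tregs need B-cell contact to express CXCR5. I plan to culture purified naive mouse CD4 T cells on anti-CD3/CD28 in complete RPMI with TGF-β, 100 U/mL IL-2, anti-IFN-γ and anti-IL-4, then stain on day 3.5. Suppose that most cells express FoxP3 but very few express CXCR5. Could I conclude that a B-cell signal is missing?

You would be blaming an absent ingredient while supplying one chosen to favour a single outcome. A supplement that strengthens one programme can repress another, and repression looks just like a missing stimulus when you only see the endpoint.

Your supplement is IL-2. It supports FoxP3 but suppresses CXCR5, so the culture will lean towards ordinary Tregs, and you could infer a requirement for B cells that your own medium created.

In fact, naive mouse cells can acquire both markers without B cells. TGF-β induces the pair, and the IL-2 they make themselves is enough for FoxP3 without excluding CXCR5. Don't overcorrect with anti-IL-2 or IL-6 plus IL-21, as both erode culture-induced FoxP3, even though Tregs taken from immunised mice tolerate the cytokines.

Make your baseline TGF-β from the moment of activation, initially at 5 ng/mL, plus the two blocking antibodies and nothing more. Seed 4×10⁴ cells in 200 µL per flat-bottom well and leave them for 3.5 days. Expect roughly 40% or more double-positives, and keep your added-IL-2 condition alongside as a comparison.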